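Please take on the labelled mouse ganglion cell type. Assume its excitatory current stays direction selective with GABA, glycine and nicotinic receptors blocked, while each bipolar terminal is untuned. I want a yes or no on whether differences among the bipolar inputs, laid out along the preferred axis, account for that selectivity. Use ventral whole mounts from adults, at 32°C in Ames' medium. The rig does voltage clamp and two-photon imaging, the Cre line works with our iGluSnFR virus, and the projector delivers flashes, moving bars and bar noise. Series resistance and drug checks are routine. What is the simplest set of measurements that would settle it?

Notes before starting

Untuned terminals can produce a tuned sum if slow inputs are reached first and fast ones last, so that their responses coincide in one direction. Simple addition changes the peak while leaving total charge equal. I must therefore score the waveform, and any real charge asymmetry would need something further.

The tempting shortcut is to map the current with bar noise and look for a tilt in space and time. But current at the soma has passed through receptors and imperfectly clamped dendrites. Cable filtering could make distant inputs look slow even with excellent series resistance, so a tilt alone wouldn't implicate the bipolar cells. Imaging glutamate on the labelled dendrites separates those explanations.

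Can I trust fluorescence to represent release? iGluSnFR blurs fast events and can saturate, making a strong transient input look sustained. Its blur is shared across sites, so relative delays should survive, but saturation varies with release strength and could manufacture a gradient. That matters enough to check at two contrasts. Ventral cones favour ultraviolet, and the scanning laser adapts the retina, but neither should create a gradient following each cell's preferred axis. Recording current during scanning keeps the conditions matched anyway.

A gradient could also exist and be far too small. Would a small or absent kinetic gradient justify a no, though? Only if terminals with matching kinetics must respond alike to motion, and they needn't. A bar takes longer to cross a broad or elongated field, and a surround can trim the response and shift its peak. Any of these, graded along the axis, could bring inputs into register in one direction, while pooling hides their individual shapes at the soma. Whether that amounts to much is beyond what I can work out. Simulation experiments suggest that it can rival a kinetic gradient, although how often real cells use it is unsettled.

So the main experiment is a map of each input in both space and time. Under the blockers, I'll image small regions during unsaturating bar noise at several orientations, and regress centre width, elongation, surround and kinetics against position along the preferred axis. I'll sum those fields to predict held-out moving-bar currents, then equalize one property at a time to see which matters. Selectivity that is reproduced, and lost with identical inputs, means yes. A clear shortfall with well-measured fields means no.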